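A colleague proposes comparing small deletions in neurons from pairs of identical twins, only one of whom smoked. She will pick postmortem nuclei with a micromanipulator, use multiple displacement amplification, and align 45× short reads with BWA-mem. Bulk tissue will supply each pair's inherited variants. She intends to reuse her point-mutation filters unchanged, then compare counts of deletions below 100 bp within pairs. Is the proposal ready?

In neuronal genomes amplified this way, genuine deletions often show imperfect linkage to adjacent heterozygous SNPs. A point-mutation filter that forbids every conflicting read removes some 30% of phaseable germline deletions, and pairing twins does nothing to restore them. How far this extends to somatic deletions has yet to be settled.

Her inherited variants provide the check. She should call them in a handful of neurons, first unchanged and then excusing one reference-looking read on the deletion haplotype, while still refusing deletion support on the other. She can expect about half as many misses, and more spurious calls.

To contain those, she should discard candidates with more than 40% inverted phaseable support or more than 10% average minor-allele reads at internal germline heterozygous SNPs. Cell by cell, she should fit candidates per phaseable position against read count, from two up, as constant signal plus exponentially decaying error. The cutoff is the lowest with estimated false discovery beneath 10%. This is serviceable, though it has no proven advantage over a fixed cutoff. Cells showing no decay or no convergence must go.

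Approve the proposal once it includes this check and commits to both changes if recovery rises substantially.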